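The gene baiCD belongs to a bacterial pathway for converting bile acids, yet it is detected in stool from people with short bowel syndrome even when the products are nearly absent. Bacteria without the pathway probably contribute similar genes. Counting such hits overstates how many people have the capacity.

In the worm C. elegans, a transgene driven by a germline-specific promoter can also be expressed in the intestine. Its introns possibly attract intestinal transcription factors. Anyone treating all its activity as germline activity would be including a second tissue.

The mechanisms differ, but each label is assumed to be exclusive in a context where nobody had established that.

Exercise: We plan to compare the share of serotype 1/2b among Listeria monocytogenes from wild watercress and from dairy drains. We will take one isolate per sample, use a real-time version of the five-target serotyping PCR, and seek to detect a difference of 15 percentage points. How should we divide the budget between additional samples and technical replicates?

Solution: Both purchases assume that the classifier means the same thing in each habitat. Where unexpected types also satisfy it, the resulting bias survives any amount of replication. The PCR profile corresponds to the gene hit or the promoter, and other serotypes to the extra bacteria or tissue. If watercress carries more of these, a larger survey could lend confidence to a false excess of 1/2b.

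Detecting only prs and LMOf2365_2059 does not restrict an isolate to 1/2b, 3b or 7. A 4b clone lacking LMOf2365_1900 qualifies, as do 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, although their frequency on watercress needs measuring. Technical replicates cannot reveal them. First reserve money to confirm every such isolate, from both habitats, by core-genome clustering or full O and H serology. Spend the remainder on samples, and compare confirmed serotypes.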